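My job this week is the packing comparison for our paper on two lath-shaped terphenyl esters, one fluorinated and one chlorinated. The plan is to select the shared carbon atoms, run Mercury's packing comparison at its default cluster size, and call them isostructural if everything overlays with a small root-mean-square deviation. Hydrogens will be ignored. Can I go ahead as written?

What does "everything" cover? Only a finite patch, from which I'd be extrapolating to the crystal. If a patch is smaller than the scale on which two patterns diverge, they look identical.

My patch is 15 laths, and those could all belong to one double layer. The next layer might be shifted in one ester without affecting the overlay, and I'd publish a shared layer as a shared structure. Simply switching to XPac wouldn't settle it, since its 3-D match can consist of alternate molecules.

So I'll amend the plan. I'll run XPac and look through the construct for omitted molecules. I'll also raise Mercury's cluster to 30, allow molecular differences, start at 20% and 20°, and rotate the overlay to confirm that it leaves the double layer. I'll write "isostructural" only with a construct containing every molecule and 30 of 30 overlaid.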